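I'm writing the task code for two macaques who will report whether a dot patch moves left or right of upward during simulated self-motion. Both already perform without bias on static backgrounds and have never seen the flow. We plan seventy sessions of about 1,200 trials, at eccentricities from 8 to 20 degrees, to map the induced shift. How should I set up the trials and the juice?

An existing side habit would ordinarily be the first concern, but their static performance rules that out. What stands out is that you must define "correct" tens of thousands of times for stimuli that you expect to be misperceived. A subject working for pay drifts toward whatever definition you choose, so its reports come to describe your scoring.

If juice follows screen direction, each flow field becomes a cue to shift criterion against the illusion. Your map will be too shallow, especially at the eccentricities tested last. Rewarding ambiguous directions randomly, always or never still lets this happen, because the errors that remain are mostly on one side.

Have the code estimate the illusion as it runs, and reward relative to that. Interleave static trials and fit all contexts together:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is direction, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a shared decision bias, and P_c the context's perceptual shift, fixed at zero for static trials.

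Give D a zero-centred Gaussian prior, S_c gamma priors, and P_c Gaussian priors from other subjects until you have your own data. Flat priors let the boundary swing for hundreds of trials. Between sessions, refit the priors against eccentricity, keeping them wide enough to cover daily variation.

Open each session at the prior means and, once every condition has appeared, update after each trial. Centre the directions on each boundary where you can. Pay for "right" when x exceeds the posterior mean of P_c, and for "left" when it falls below, with D excluded.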